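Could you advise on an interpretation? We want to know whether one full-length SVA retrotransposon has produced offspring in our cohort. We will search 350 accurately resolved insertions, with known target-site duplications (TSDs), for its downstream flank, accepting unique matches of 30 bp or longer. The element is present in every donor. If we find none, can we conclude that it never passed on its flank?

One might ask whether your donors even carry the element, but they all do. I would question a negative obtained through fixed thresholds, because these erase real cases of the less typical kind. In metabolite mass spectrometry, an intensity filter can delete weak companion ions, so that a compound that is present goes unassigned. Your filters could similarly make a productive source appear barren.

So you couldn't conclude that yet. SVA 3′ transductions can be about 9 bp, often only the source's TSD, and a longer one fails uniqueness if the reference holds a sibling. Compare every insertion's extra bases with the sequence immediately after your element's tail, and check subfamily and shared variants. Revisit multiple hits too, excluding those followed by poly(A) or enclosed with an SVA in one TSD pair, and see whether your locus remains.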